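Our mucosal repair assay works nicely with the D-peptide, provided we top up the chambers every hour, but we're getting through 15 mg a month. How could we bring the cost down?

Find out why it needs topping up, starting with the sequence. With D-residues throughout, it is more likely to be sticking to the chamber or mucus than being digested. But glycine has no D form, so mucosal peptidases may trim a free terminal glycine fast enough to explain hourly dosing. That doesn't always happen, so check: dose once, with and without tissue, and measure both compartments at 0, 1, 2 and 4 hours.

Loss without tissue suggests adsorption, so try 0.1% BSA, or just precoat if gassing causes foam. Loss only with tissue suggests binding, uptake or cleavage. Rinse off loose mucus, and protect the cleavage site if LC-MS shows fragments. For glycine loss (57 Da), cap that end or substitute D-alanine, then recheck activity. If the level holds, compare peptide top-ups with vehicle alone, since fresh medium may be what helps.

Meanwhile, test half-strength top-ups and smaller bath volumes against your current protocol. Once the sequence is settled, get a quote for 100 to 200 mg at 95% purity in lyophilised aliquots, which usually costs much less per milligram.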